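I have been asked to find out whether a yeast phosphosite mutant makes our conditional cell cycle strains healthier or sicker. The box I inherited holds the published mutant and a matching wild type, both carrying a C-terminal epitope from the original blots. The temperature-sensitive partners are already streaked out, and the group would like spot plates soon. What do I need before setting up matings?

A rushed cross could have me reporting enhancement where the substitutions actually suppress. Untagged net1-6cdk rescues mitotic exit mutants, while the TEV-9Myc form reportedly harms them. That is just one thinly documented case, but my tagged wild type cannot exclude something similar, because it would miss anything requiring both changes. So I will first move only the substitutions into our wild type's native locus, scarlessly, and sequence the gene through its own stop codon. Then I will cross. If my answer contradicts earlier work, I will test both alleles with and without the epitope.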